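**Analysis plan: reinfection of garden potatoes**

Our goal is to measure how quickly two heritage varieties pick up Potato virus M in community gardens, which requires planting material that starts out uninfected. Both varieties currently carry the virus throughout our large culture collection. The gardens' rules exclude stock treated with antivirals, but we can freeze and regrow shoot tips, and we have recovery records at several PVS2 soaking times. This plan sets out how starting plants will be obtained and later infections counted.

Good regrowth after freezing does not signal virus removal, because the exposure that best protects a tip probably protects its infected cells too. For stubborn viruses, clearance is expected only far beyond that optimum, where about 3–5% of frozen tips regrow. Underexposure, moderate overexposure and long exposure without freezing are all likely to leave virus that we would mistake for reinfection.

1. We will preculture 1 mm apical tips for 24 hours in 0.3 M sucrose, followed by 16 hours in 0.7 M.
2. Pilot groups of each variety will receive 120, 135 or 150 minutes of PVS2 at 22°C. The spacing is close because regrowth can collapse within 15 minutes.
3. Tips will spend one hour on foil in liquid nitrogen, be thawed in 1.2 M sucrose prewarmed to 40°C, and stand for 20 minutes at room temperature. After a night on 0.6 M sucrose, they will go onto recovery medium, with a week of darkness.
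4. We will select the time leaving a few percent regrowth, which is the decisive choice. Only organized shoots will count, since mere survival can be ten times higher.
5. The main batch will exceed n = ln(0.05)/ln(1−y), where y is the fraction regrowing times the fraction clean. This gives a 95% chance of at least one clean plant. A rough planning value of 1/60 implies about 180 tips, so we will cut 280 per variety to allow for error.
6. Every regenerant will undergo RT-qPCR at three months. Negatives will be retested after three greenhouse months, and only those passing twice will be multiplied.
7. Reinfection will be reported as the proportion of their progeny positive at each garden visit.

The evidence is sparse and concerns virus S, so our own assays must confirm that the timing works here. A variety without a verified founder will not be planted.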